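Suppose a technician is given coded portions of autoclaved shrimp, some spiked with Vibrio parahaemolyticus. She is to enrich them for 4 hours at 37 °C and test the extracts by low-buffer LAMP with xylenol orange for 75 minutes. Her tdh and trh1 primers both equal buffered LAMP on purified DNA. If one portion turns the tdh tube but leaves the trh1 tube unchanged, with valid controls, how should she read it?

A hasty report of "tdh present, trh1 absent" would confuse a lack of colour with a lack of target. Following the signal from cell to dye shows the difference.

First, enrichment and extraction turn the starting cells into template, accompanied by material from the food. Second, amplification releases acid. Third, the pH falls by roughly the acid released per unit volume divided by the buffer capacity. The dye therefore turns only when

acid released per unit volume > buffer capacity × required pH drop.

An unchanged tube tells her that this condition wasn't met, which can be true even when product has formed. A trh1 set can behave just that way in spiked, autoclaved shrimp. Weak amplification probably leaves the left side too small, but buffering from the extract could enlarge the right, and colour cannot distinguish them.

Purified DNA tests the condition without the food. The tdh tube tests it with different primers. Neither establishes it for trh1 in shrimp, so she must measure that combination directly.

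1. She spikes replicate target-free portions with bacteria carrying the targets, from 1 to 10,000 CFU per 2.5 g in tenfold steps, and keeps others unspiked.
2. She enriches and extracts them just like the coded portions.
3. She tests each extract by colour and by a reference, either qPCR or buffered LAMP with 20 mM Tris-HCl at 65 °C for 75 minutes.
4. For each gene, she finds each method's lowest consistently detected spike and calculates R = colour limit / reference limit.

When R exceeds 1, contamination between the two limits can escape the dye, so that gene's colour negatives need the reference test. For trh1 in this system, R can be about a thousand. When R is 1, colour can stand alone once naturally contaminated samples also agree.

She should report tdh as detected and test this extract by the reference method before reporting trh1.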